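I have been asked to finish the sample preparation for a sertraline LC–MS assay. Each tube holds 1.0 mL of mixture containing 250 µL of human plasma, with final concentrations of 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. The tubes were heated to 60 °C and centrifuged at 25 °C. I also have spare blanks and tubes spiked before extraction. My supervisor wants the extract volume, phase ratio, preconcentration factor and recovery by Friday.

My first decision is whether pouring off the aqueous liquid will leave only extract. That can fail at 20–30% ammonium acetate, where the surfactant-rich phase can sit between two aqueous layers. The lower one then survives decanting and has to be drawn out with a microsyringe.

These tubes contain 10%. At that concentration, with this pH and these temperatures, the mixture forms two layers with the surfactant at the bottom. There is no liquid beneath it to remove, so ordinary decanting is right.

1. I will glance at each tube as I pick it up to locate the viscous bottom phase.
2. I will decant the aqueous layer into a labelled vial and record its volume as Vaq.
3. I will re-spin the extract and remove any aqueous liquid that drains from the walls.
4. I will measure the surfactant volume, Vs. I expect something near 100 µL, but the calculations will use my own readings.
5. I will dilute the extract with ethanol and note the final volume.

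The phase ratio is Vs/Vaq. The theoretical preconcentration factor is Vsample/Vs, and I will state that Vsample means the 250 µL of plasma, since using the whole mixture would give a figure four times larger. For the solution actually injected, I will replace Vs with the final diluted volume.

For recovery, I will spike extracted blanks with the same amount of sertraline that the other spiked tubes received and bring them to the same final volume. Dividing the response of the pre-extraction spikes by that of the post-extraction spikes gives the fraction recovered. Assaying the saved aqueous layer will show how much drug stayed behind. Matrix effects need their own comparison, between post-extraction spikes and standards in clean solvent.

Nothing here calls for changing the procedure, so I can start decanting this afternoon.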